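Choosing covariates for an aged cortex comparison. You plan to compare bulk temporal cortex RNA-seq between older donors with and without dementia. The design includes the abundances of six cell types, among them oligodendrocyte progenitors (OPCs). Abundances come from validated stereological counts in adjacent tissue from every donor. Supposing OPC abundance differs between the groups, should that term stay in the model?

Diagnosis: Look at where the numbers come from. OPC covariates are unreliable in aged cortex when they are inferred from BRETIGEA's bulk markers, which barely correlate with one another. Yours are reliable counts from matched tissue, so agreement among those markers has no bearing on them.

Action: Proceed with the planned design. A group difference in OPC numbers can masquerade as a change in gene regulation, which is a good reason to adjust for it. Enter each donor's OPC count alongside the other five abundances and fit the model.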